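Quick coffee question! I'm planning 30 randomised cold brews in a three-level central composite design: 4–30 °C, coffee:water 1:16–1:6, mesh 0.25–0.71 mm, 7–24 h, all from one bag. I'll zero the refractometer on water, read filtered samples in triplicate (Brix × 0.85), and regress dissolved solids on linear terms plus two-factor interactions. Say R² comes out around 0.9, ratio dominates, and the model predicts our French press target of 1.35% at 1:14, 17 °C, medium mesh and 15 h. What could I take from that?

Let's imagine we brew that recipe and miss, despite good refractometer readings and a high R². The likeliest culprit would be curvature, because ratio explains so much variance that R² can hide a local error.

We can size that with a mass balance. Strength is roughly extraction yield divided by water per gram of coffee. At an illustrative 19% yield, we get 3.17% at 1:6, 1.73% at 1:11 and 1.19% at 1:16. If we code ratio as coffee per water, that relationship is essentially straight. If we code it as 6, 11 and 16, a fitted line runs roughly 0.3 points high in the middle and 0.2 low at the weak end. However, 1:14 lies near where the line crosses the curve, giving about 1.41% against 1.36%, which is a small miss.

We should also expect extraction to level off with time, making a linear model slightly underpredict at 15 hours. But grounds this fine should release most of their accessible solubles by seven hours, so the error is probably a few percent of the reading. Our target implies about 19% extraction, which is entirely plausible.

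So we can take ratio as the main control of strength over these ranges, and 1:14, 17 °C, medium mesh and 15 hours as a sensible recipe, probably within roughly 0.1 percentage points of 1.35%. We should code ratio as coffee per water, look at the centre-point residuals, and make a confirmation brew, adjusting the ratio if needed. That matches French press strength, though the flavour may differ.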